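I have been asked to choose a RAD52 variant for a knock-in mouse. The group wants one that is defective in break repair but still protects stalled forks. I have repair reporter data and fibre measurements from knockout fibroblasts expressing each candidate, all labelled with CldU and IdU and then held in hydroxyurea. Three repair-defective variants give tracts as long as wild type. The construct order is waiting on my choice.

My choice depends on those long tracts meaning protection, and they may not. With RAD52 impaired, MRE11 might remove one nascent strand and leave the other to stain normally. We could spend a year breeding a mouse defective in both functions. I need S1 nuclease to remove any lone strand before I measure.

I'll label wild type, empty vector and the three candidates, then give 2 mM hydroxyurea for four hours, with or without 50 µM mirin to block MRE11. I'll include unstalled dishes and duplicate everything for mock digestion.

The attached cells get 5–10 minutes in 0.5% Triton X-100, 300 mM sucrose, 100 mM NaCl, 3 mM MgCl₂ and 10 mM MOPS pH 7. I'll wash in PBS, followed by S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). One dish per pair receives 20 U/mL S1 and the other plain buffer, for 30 minutes at 37°C. After washes in S1 buffer and then PBS with 0.1% BSA, I'll scrape, pellet, lyse and spread.

I'll score IdU in dual-labelled fibres. A variant that falls below matched wild type only after digestion, and recovers with mirin, probably fails to protect.

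Could daughter-strand gaps fool me? S1 cuts those too, so I need non-denaturing IdU staining, using a 20-minute pulse for nascent DNA and 24 hours plus a two-hour chase for parental DNA. Extra nascent signal that mirin suppresses would point to degradation, though it won't tell me how much length went. Resected breaks also expose nascent DNA, so I'll shorten the stall if neutral comets show breakage.

Evidence for this hidden loss is slim, which makes empty vector my test of whether it occurs here. I'll nominate a variant only if it still resembles wild type after digestion.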